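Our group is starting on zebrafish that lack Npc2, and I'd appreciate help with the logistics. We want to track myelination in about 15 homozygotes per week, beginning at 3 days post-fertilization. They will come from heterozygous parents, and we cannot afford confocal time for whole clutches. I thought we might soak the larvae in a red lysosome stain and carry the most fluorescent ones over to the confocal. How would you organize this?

In the related npc1 hg37 mutant, LysoTracker Red separates 3-day-old larvae well after a washout and poorly when fresh. Mutants start out only marginally brighter, but after 2 hours their olfactory placodes still glow while those of siblings have faded, and larvae picked that way are nearly all mutants. For npc2 this is an untested starting point, so spend one clutch on it before booking the confocal.

1. Rinse twice and stain for an hour, protected from light, with LysoTracker Red DND-99 at 1:1000 in egg water.
2. Rinse three times, distribute into numbered wells and score each larva's placodes at once. Carry on even if they all look alike.
3. Score the same individuals after 2 hours in dye-free egg water, with unchanged microscope settings.
4. Genotype bright and dim larvae, and adopt the reading that separates them better. If both fail, select by genotyping while you explore other intervals.

If npc2 follows npc1, the later reading will win, with bright placodes largely confined to homozygotes. In that case, choose each week's 15 larvae by placode brightness after the 2-hour washout.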